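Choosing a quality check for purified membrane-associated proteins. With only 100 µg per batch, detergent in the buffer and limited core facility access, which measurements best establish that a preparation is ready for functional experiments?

I would use SDS-PAGE, analytical size exclusion and a small functional test on every batch, and spend core time on intact mass once per construct and purification method. Together these establish purity, aggregation state, activity and whether the protein is complete, for about 30 to 40 µg.

- Run 1 to 2 µg on a Coomassie gel beside a known good batch. Avoid boiling, which can aggregate membrane proteins. Measure concentration by A280 against matched buffer, or use detergent-compatible BCA if Triton interferes, minding reducing agents.
- Inject 10 to 20 µg onto a small column such as a Superdex 200 Increase 5/150, with detergent above its CMC. Look for a reproducible, symmetrical peak clear of the void. The micelle inflates apparent size, so do not infer oligomeric state from it. Tryptophan fluorescence detection reduces the sample needed.
- Submit 2 to 5 µg for intact mass, and repeat whenever the gel or activity changes. This is the most valuable outside measurement, because losing a short membrane anchor or lipid modification can leave the gel, tag blot and fold looking normal. Tell the facility which detergent you use, as cleanup is usually necessary. Peptide mapping confirms identity but often misses hydrophobic ends.
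- Use 5 to 10 µg for liposome flotation and an activity or binding assay, preferably on membranes, since a clipped protein may still bind its partner in solution. Include a no-liposome control, and compare specific activity with your reference batch. Flotation is preferable to pelleting because aggregates also pellet.

Without an analytical column, spin at 100,000 g for 30 minutes and compare supernatant with input, which catches large aggregates. Without mass spectrometry, blot for both termini and rely on flotation. NanoDSF is useful for comparing buffers, though a protein that has lost its anchor can be more stable yet less active. I would skip routine CD and DLS, since CD misses small truncations and micelles confound DLS.

Set acceptance limits beforehand, such as 90% purity, under 10% aggregate and activity within twofold of the reference. Test a thawed aliquot, since that is what your experiments will use.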